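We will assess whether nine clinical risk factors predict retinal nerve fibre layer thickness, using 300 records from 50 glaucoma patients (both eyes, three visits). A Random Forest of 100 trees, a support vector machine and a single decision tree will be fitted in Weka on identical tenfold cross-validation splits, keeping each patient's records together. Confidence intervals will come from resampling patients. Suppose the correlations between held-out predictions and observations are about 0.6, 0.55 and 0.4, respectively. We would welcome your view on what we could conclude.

Repeated visits and fellow eyes could inflate performance if a model encountered the same patient in training and testing. Grouped folds prevent that, and resampling patients respects the same dependence in the intervals.

The forest's size might also matter, since its predictions contain random variation. Averaging 100 trees, however, reduces that variance to one hundredth of a single tree's. More trees would probably shift the correlation by roughly 0.01, far too little to erase the association or the 0.2 gap over the single tree.

Patient sampling is the larger uncertainty. With 50 patients, a correlation of 0.6 might have a 95% interval of roughly 0.4 to 0.75. Model comparisons should use paired differences from the same patient resamples.

The supported conclusion is that the nine factors together predict nerve fibre layer thickness moderately well in unseen patients from a similar population, with the best squared correlation about 0.36. The forest and support vector machine perform comparably, as a 0.05 difference is unlikely to be resolved. Both probably outperform the single tree, subject to the paired intervals. These results do not establish causation or sufficient accuracy to replace measurement, which would require examining errors in micrometres.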